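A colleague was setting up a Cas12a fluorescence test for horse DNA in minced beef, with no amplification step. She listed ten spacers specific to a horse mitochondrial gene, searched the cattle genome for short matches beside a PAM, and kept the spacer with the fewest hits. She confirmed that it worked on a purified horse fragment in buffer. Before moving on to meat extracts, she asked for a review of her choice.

Background DNA can slow one Cas12a guide severalfold more than another, even when both meet equally many decoys, meaning sites with a PAM and a matching seed. The delay also depends on how long the enzyme stays at each one. Her search captured only their number, and her buffer test contained no cattle DNA.

She should return to all ten candidates and read the first eight spacer bases next to the PAM, on the guide strand. Seeds with roughly five or more purines go first, ordered from low to high GC content. Pyrimidine-rich seeds go last, especially those rich in uracil, because they tend to suffer most. Her hit counts remain useful for flagging abundant cattle repeats.

This ranking rests on a small set of AsCas12a guides in synthetic DNA, and horse target in meat may be much scarcer than the nanomolar levels behind it. She should therefore run the leaders in triplicate with working amounts of beef DNA, subtract no-target controls, and keep whichever reaches half its plateau soonest.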